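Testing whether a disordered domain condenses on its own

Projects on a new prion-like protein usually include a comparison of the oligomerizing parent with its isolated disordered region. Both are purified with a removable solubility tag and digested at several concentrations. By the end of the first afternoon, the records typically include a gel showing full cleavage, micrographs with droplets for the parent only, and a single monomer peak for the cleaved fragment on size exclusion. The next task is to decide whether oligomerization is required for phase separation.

All the evidence about the fragment was collected within a few hours of cleavage. A weakly interacting domain can remain monomeric for roughly 10 hours and form droplets only at around 12, probably because it nucleates slowly. Neither the clear wells nor the monomer peak shows that it cannot condense.

1. Log the afternoon's result as an absence of droplets at that time, with the threshold undetermined. Do not write "greater than the highest concentration tested" or calculate a fold change, because those very samples may yet separate.
2. Keep any chambers that have stayed sealed, as they can be imaged tomorrow. Replace the others with a fresh series.
3. Prepare the fragment at up to 300 µM or beyond if feasible, since a short series could miss its threshold. Leave the tag on during concentration to keep it soluble.
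4. Close new chambers as soon as the protease is in, and store them at a fixed temperature, so that drying and temperature drift cannot create droplets. Check digestion separately.
5. Allow at least 12 hours, then photograph parent and fragment at the same elapsed time. This step matters most, because the slower protein needs time to show whether it condenses.
6. Return at around 24 hours, and extend the incubation if droplets have reached lower concentrations. The suggested timing comes from a single protein family, and yours may be faster or slower.
7. Count only round droplets, because long incubations can also produce fibrils and aggregates.
8. Place each threshold between the most concentrated clear sample and the most dilute one with droplets, and give the buffer, temperature and duration. Waiting does not prove equilibrium, so describe the value as apparent unless, for example, the supernatant concentration is stable and independent of the total.

If the fragment condenses late, oligomerization is not required, although it may still lower the threshold considerably.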